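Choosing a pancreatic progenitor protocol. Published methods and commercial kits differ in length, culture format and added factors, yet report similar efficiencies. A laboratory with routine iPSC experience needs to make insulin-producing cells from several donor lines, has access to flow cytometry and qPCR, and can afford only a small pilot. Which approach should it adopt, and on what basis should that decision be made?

I would start with a commercial progenitor kit, such as STEMdiff Pancreatic Progenitor, followed by a published endocrine induction, and pilot it against one complete planar protocol, such as Hogrebe and colleagues' in Nature Protocols (2021). The kit reduces setup work, but choose on the final insulin-producing cells, because similar PDX1/NKX6.1 percentages can hide very different endocrine potential.

Run both on two or three lines, including a difficult one, in small wells, twice if affordable. Optimize seeding density first, since it often explains differences between lines.

- After endoderm, look for at least 80% CXCR4/CD117 or SOX17-positive cells, and stop poor runs early.
- At the progenitor stage, aim for over 80% PDX1 and roughly 40% or more PDX1/NKX6.1. If you can, add the intestinal marker CDX2 to that flow panel. Widespread CDX2 within the double-positive cells warns of poor endocrine yield, though low CDX2 does not guarantee success.
- During endocrine induction, check that NEUROG3, NEUROD1 and NKX2.2 rise by qPCR.
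- At the end, measure C-peptide, NKX6.1 and glucagon by flow. Around 20% C-peptide/NKX6.1 double-positive cells is a respectable start.

Adopt the method that performs acceptably in your worst line, then compare cost per beta cell. The published protocol is better if you need to tune individual factors or run many batches cheaply, while suspension culture is mainly worthwhile for large numbers. If function matters, budget for a glucose-stimulated secretion ELISA before committing, and freeze spare progenitors so you can repeat the later stages.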